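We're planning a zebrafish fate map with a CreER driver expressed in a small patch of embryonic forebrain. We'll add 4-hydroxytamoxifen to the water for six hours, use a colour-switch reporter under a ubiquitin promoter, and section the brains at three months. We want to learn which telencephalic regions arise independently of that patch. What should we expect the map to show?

You will be reading a mark long after setting it, in cells that have changed identity, and drawing conclusions from where it is missing. Such marks can fail to be set, and a promoter that works in an ancestor needn't work in every descendant. Your six-hour treatment and your ubiquitin promoter each offer a way to lose cells. Expect a minimum territory, in which some dark regions could be wrongly called independent.

I can't predict whether your reporter has gaps. In mice, a blank with ROSA26R lacZ doesn't exclude a contribution, and Cre timing and efficiency are the first suspects, since suitable drivers label most adult forebrain neurons. There are also unexplained, qualitative signs of missed neurons in Fgf8-CreER and Fgf17-CreER lineages, although laboratories get differing results. The cross-check there is a Tau-based neuronal reporter.

Follow that order in your fish. Compare treatment windows before the neurons are born, confirming soon afterwards that the patch has switched. Then cross the driver separately to a neuronal Cre reporter known to work in adults, keeping your original for progenitors. Match treatment, age and section level, and look for regions that only the neuronal line reveals.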